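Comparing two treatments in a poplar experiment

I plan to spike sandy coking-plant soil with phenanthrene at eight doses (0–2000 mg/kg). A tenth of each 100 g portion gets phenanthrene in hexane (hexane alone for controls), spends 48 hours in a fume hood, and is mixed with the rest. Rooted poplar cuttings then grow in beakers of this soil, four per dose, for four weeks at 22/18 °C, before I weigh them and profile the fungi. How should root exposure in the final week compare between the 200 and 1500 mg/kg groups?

Let's start with what we add: 20 mg versus 150 mg of phenanthrene per beaker. Could evaporation erase that gap? Hexane leaves quickly, but phenanthrene's vapour pressure is only about 0.02 Pa, so we expect modest losses in the hood, nowhere near the 130 mg separating the groups.

Biodegradation matters more, because coking-plant soil probably carries adapted degraders. They could remove much of the low dose in four weeks. But at the high dose, dissolution, oxygen and nutrients limit their rate, so we expect a larger fraction to remain. Degradation should therefore tend to widen the ratio.

Next we ask what the roots encounter, which is mainly pore water, where phenanthrene saturates at about 1 mg/L. Could both doses hit that ceiling? With a rough organic-carbon partition coefficient of 20,000 L/kg, soil with 1% carbon saturates near 200 mg/kg, so in carbon-poor sand the two groups could start out alike. However, even sandy coking soils commonly contain several percent carbon, including strongly sorbing coke and soot. At 5%, we get roughly 0.2 mg/L for the low dose, before any degradation, while the high dose is near saturation. Equal exposure in week four would require both weak sorption and little degradation, an unlikely combination here.

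So we expect clearly higher final-week exposure at 1500 mg/kg, probably by several-fold or more, with that group near the solubility limit and the 200 mg/kg group well below it. The ratio need not be the nominal 7.5, and to quote one we would measure freely dissolved phenanthrene at harvest.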